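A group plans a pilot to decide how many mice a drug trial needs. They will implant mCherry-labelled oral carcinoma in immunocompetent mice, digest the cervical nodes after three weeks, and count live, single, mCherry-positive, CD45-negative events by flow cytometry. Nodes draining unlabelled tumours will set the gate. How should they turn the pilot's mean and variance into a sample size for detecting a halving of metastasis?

Autofluorescence is the obvious concern, but the unlabelled tumours already provide for it. The harder problem is that cells are classified by a protein after weeks of living near its producers. Proteins change hands, and a detector cannot tell who made them. Natural killer cells, for example, take CD3 from activated T cells during contact and are then wrongly gated out with them.

Here the tumour is the donor, and any CD45-negative recipient would be counted as cancer. If borrowed label supplied half the baseline count and stayed constant, halving metastasis would lower the total by only a quarter. A trial sized to detect a halving would be too small.

Such a recipient is known for tdTomato from mammary tumours. It accumulates on follicular dendritic cells independently of metastasis, and because they are stromal, a CD45-negative gate keeps them. The same is plausible, though unconfirmed, for this mCherry line.

The pilot should therefore use sections, from nodes collected at matched primary tumour sizes. Sample at least three separated levels, staining for CD21/35 to identify the networks and IgD to locate follicles. Measure network-associated red signal separately, which should show whether the problem applies, and exclude it along with specks in macrophages. Calculate the sample size from each mouse's burden of intact, nucleated, reporter-filled cells, and score the trial the same way.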